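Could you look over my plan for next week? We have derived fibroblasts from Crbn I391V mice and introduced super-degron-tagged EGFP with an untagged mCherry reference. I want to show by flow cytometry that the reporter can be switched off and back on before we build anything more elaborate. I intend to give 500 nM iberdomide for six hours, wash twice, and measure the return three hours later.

The I391V substitution matters here, because humanized cereblon can make cells 10–100 times more sensitive, and 500 nM is already too much for clean reversal in ordinary mouse cells. In those cells, 100 nM or more gives a rebound at 3 h that fades by 6 h, and washing twice does not prevent it. Your single reading could therefore look like success.

Even wild-type cereblon needs only about 10 nM for nearly full-speed degradation, after which around 70% of the signal returns in 3 h and persists at 24 h. Your line may need much less, and its recovery needs checking directly.

1. Give 0.1, 0.3, 1, 3 and 10 nM for 6 h.
2. Rinse into drug-free medium, alongside equally washed vehicle wells and wells kept on drug.
3. Measure before treatment and 0, 3, 6 and 24 h after rinsing.
4. Gate on mCherry, compute (EGFP − background)/mCherry from geometric means, and divide by vehicle.
5. Adopt the smallest dose that depletes adequately without losing ground after 3 h.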